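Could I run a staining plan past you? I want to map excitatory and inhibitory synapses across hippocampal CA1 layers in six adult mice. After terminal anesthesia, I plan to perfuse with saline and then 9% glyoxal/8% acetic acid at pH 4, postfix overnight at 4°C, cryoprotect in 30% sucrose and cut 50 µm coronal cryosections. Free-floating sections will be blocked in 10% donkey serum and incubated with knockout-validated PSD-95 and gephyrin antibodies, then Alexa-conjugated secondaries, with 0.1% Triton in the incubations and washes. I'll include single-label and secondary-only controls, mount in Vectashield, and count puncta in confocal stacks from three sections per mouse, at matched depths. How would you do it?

The first vulnerable period for these synapses lies between the loss of circulation and the arrival of fixative. Oxygen deprivation can reorganise postsynaptic densities within minutes, but an ordinary brief saline flush keeps that interval short. Nothing in the plan suggests an unusual delay.

The acidic glyoxal might look harsh, yet it suits these targets. PSD-95 and gephyrin sit in tightly packed scaffolds, where formaldehyde crosslinking can obstruct antibodies. Glyoxal with acetic acid generally leaves such proteins more accessible, and the low pH is part of how the fixative works. Switching to paraformaldehyde or adding protease retrieval could therefore make the staining worse. The tissue may be softer, but overnight postfixation, sucrose protection and a 50 µm thickness should allow free-floating handling.

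During staining, the scaffolds will spend hours in detergent. Extraction is conceivable, but these are fixed, poorly soluble assemblies, and 0.1% Triton throughout is mild and helps antibodies penetrate. Labelling could still decline toward the middle of a section, which is why comparing layers at matched depths is useful. Knockout validation supports specificity, while the secondary-only controls will reveal background, including any endogenous mouse IgG, and the single-label controls will reveal bleed-through.

At imaging, Vectashield can dim some far-red dyes, notably Alexa 647, but the plan does not depend on that dye, and any dimming would be shared across layers. Confocal imaging will also merge some closely spaced puncta. That limits absolute synapse counts, but still allows a useful laminar map of excitatory and inhibitory postsynaptic puncta.

I would do it as you have written it. None of these risks is strong enough to justify a change, and I am fairly confident that the protocol will give interpretable maps of both markers across CA1.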